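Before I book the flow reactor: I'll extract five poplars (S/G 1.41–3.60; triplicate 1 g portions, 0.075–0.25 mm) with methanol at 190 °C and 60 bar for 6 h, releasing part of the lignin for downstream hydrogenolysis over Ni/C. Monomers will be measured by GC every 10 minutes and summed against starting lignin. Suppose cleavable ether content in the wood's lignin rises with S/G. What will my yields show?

I'm thinking of each yield as the fraction of lignin extracted multiplied by the fraction of that extract converted to monomers. Ether content acts on the second term, and steeply, because releasing a monomer generally needs cleavable links on both sides. As a rough illustration, raising the ether fraction from 0.60 to 0.70 lifts the ceiling from 36% to 49%. With half the lignin extracted, I'd get about 18% and 25% of starting lignin.

Does partial extraction really cancel between poplars, though? The denominator includes all the lignin, while the catalyst sees only what dissolves, which is probably the more ether-rich part. To erase my illustrative difference, the high-S/G wood would have to release about a quarter less lignin, or every wood would have to give up an essentially identical fraction in both amount and structure. Neither seems likely. These are the same kind of wood, milled and treated alike, and six hours should remove a substantial share. Syringyl-rich, ether-rich lignin is also less cross-linked and tends to dissolve more readily. So the cancellation is imperfect, but the remainder probably reinforces the trend. Selective extraction could alter the slope, but I wouldn't expect it to hide or reverse it.

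I also wonder whether the fragments survive equally well on their way to the nickel. Condensation destroys potential monomers, but flow removes fragments quickly, and guaiacyl units, with their open ring position, are generally more vulnerable. That again gives no reason for the high-S/G samples to lose their advantage.

Given your supposition, I expect cumulative monomer yields to rise with S/G, with a growing share of syringyl products. The gap between 1.41 and 3.60 would be roughly several percentage points if ether content differs as much as in my example, though close neighbours may overlap. All yields will sit below the whole-lignin ceiling, and their differences will reflect extractability as well as ether content. I'd book the reactor.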